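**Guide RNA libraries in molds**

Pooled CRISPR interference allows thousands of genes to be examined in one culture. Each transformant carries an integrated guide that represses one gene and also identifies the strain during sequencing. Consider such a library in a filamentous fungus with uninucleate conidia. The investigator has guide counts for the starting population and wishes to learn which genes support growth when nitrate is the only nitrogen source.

The customary shaken culture can yield almost unrelated replicate scores, perhaps because hyphae never separate and remix. Instead, spread conidia on nitrate agar and sequence guides from the next generation of conidia. Anticipate replicate correlations of roughly 0.6, versus 0.1 from liquid mycelium. Score guides as log2(final frequency / starting frequency). To exclude general sporulation defects, also require depletion relative to matched ammonium plates. Both media must permit sporulation. These expectations are tentative and borrowed from insertion libraries, so verify replicate agreement on a small scale first.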